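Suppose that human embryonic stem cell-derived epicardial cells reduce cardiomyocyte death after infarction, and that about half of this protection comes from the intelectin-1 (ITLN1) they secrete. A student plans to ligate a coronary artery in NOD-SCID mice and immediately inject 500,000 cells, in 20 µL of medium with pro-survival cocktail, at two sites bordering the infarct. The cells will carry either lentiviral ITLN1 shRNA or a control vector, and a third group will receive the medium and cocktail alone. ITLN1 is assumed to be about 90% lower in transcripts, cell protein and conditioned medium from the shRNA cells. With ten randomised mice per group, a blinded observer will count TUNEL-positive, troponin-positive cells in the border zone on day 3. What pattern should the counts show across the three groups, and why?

Counts should be highest with medium and cocktail alone, lowest with control-vector cells, and intermediate with shRNA cells. Knockdown removes most of the ITLN1 but leaves the cells' other protective activities. If protection roughly follows ITLN1 output, a 90% reduction removes about 45% of the benefit. For illustration, if the medium group scored 100 and the control cells 60, the shRNA group would score roughly 78.

The pro-survival cocktail might seem able to hide this pattern, since it could protect host cardiomyocytes as well as the graft. However, it would have to prevent nearly all the rescuable death for three days. A single 20 µL dose acts locally and wanes while the artery stays tied, so that is unlikely. All three groups also receive it, so it cannot create a difference between them.

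The expected order therefore holds, although each half-sized step will be harder to resolve with ten mice than the full effect. Knockdown cells should give partial protection, with more dying cardiomyocytes than after control cells and fewer than after medium alone.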